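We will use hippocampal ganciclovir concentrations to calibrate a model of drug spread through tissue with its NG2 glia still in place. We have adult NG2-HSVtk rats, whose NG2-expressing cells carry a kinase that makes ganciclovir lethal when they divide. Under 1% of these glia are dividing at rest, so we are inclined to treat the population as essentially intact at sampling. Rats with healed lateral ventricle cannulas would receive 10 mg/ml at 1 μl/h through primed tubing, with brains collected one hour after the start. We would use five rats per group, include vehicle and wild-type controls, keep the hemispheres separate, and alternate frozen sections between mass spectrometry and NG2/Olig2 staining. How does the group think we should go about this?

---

One hour at 1 μl/h delivers 10 micrograms of ganciclovir, or about 40 nanomoles. Spread through a 2 gram brain, that would average 20 micromolar before clearance, with much more beside the ventricle. This is enough to engage the kinase, so I cannot count on a low dose to spare the glia.

Timing is what protects them. Ganciclovir must be phosphorylated, incorporated into replicating DNA and then provoke cell death, which takes many hours. Over days, cells entering division to replace lost neighbors could make depletion far exceed the resting fraction, although labs report mixed results on this. Within one hour, that feedback has no time to start. Even if every dividing cell died instantly, the loss would be under 1 percent, and a tenfold local increase in division near the healed cannula would still not produce missing cells by collection.

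Nondividing cells also carry the kinase and could trap drug as phosphates. NG2 glia occupy perhaps a few percent of tissue volume, so they would need to accumulate roughly ten times the surrounding concentration to hold a substantial share. Some trapping is plausible, but the wild-type rats provide the comparison needed to reveal a large distortion in the parent drug profile.

Delivery itself should disturb little. The infused microliter is below 1 percent of the roughly 150 microliters of cerebrospinal fluid a rat makes hourly, and priming removes the tubing delay. With an effective diffusion coefficient near 0.000002 square centimeters per second, drug should spread about a millimeter in an hour. That gives a measurable gradient in hippocampus bordering the ventricle, across distances much larger than a section's thickness. Alternating sections will therefore sample comparable tissue, while separate hemispheres preserve the expected asymmetry.

My advice is to run the experiment as described. I am confident that the NG2 population will be essentially intact at one hour, and the planned staining and controls are sufficient to support using these concentrations for the model.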